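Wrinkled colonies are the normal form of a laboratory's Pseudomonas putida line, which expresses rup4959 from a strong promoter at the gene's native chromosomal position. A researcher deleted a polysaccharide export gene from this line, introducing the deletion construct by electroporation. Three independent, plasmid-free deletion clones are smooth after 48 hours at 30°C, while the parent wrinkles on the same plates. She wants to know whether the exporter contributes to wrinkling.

A colony wrinkles when it has both a c-di-GMP signal and the machinery to respond. Let d be the probability that a clone has lost its signal source, and let m be the probability that it is smooth with that source intact. Then:

P(smooth) = d + (1 − d)m.

Smoothness therefore reflects the mutation whenever d is negligible.

That cannot be assumed when rup4959 arrives on an electroporated pBBR1 plasmid. Such plasmids have been reported to rearrange, at an unknown rate, while selection guarantees only resistance. In that setting, one delivers by mating, checks the plasmid, and cures and reintroduces it before interpreting smooth colonies.

In this experiment, rup4959 sits in the chromosome and was inherited from a wrinkled parent. The pulse delivered only the deletion construct, so there was no cyclase plasmid to damage. This leaves d at the level of ordinary spontaneous mutation, which is very unlikely to explain three independent clones. Hence P(smooth) ≈ m.

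The straightforward reading holds, and the deletion appears to prevent wrinkling. She should keep her clones and finish with routine complementation of the exporter gene.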